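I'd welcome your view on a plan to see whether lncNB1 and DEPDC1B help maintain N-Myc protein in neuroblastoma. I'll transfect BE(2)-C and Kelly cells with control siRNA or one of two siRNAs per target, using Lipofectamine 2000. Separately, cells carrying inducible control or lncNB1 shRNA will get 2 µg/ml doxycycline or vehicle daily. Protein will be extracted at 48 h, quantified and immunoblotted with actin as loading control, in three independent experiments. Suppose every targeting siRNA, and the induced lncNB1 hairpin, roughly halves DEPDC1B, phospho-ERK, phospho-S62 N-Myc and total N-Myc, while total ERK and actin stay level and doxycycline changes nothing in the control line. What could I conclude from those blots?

I first ask what each band measures, which is the amount of an epitope in a fixed amount of extracted protein. If neither target helped maintain N-Myc, I would expect its band to match the controls unless something else in the treatment lowered it.

Could off-target silencing or general toxicity do that? N-Myc turns over quickly, so sick cells could lose it while long-lived actin and ERK stay level. But the artefact would have to halve it with four different siRNAs in two lines, spare the control siRNA, and recur with a hairpin that needs no lipid. Doxycycline alone also does nothing. That is an unlikely combination, although a real knockdown effect could still reach N-Myc indirectly, through slower growth for example.

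The phospho-S62 band needs more thought. Such antibodies can recognise c-Myc too, but these MYCN-amplified lines express little of it. More importantly, the band reports the amount of phosphorylated protein. If N-Myc synthesis simply halved, with no change in phosphorylation, both phospho-S62 and total N-Myc would halve, just as supposed. Reduced phosphorylation followed by rapid degradation could look similar, so this band cannot choose between them. Phospho-ERK is different, because it falls against a constant total.

I would conclude that lncNB1 and DEPDC1B each help maintain N-Myc protein and ERK phosphorylation in these cells, and that lncNB1 also maintains DEPDC1B. That answers your question. The pattern fits a chain from lncNB1 through DEPDC1B and ERK to N-Myc stabilisation, without yet establishing it. To make that further claim, I would measure MYCN mRNA alongside lncNB1 knockdown, compare N-Myc half-lives by cycloheximide chase, and test whether restoring DEPDC1B rescues N-Myc after lncNB1 loss.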